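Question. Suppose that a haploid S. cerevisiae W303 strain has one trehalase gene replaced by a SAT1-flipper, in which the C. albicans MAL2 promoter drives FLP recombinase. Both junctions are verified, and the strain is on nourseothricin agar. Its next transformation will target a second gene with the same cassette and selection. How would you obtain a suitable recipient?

Model answer. The strain carries a regulated gene, and such genes are often partly active when nominally off. A T7 expression plasmid, for instance, can yield useful protein in E. coli lacking T7 polymerase, possibly through the host's own enzyme. MAL2 leaks in S. cerevisiae, and premature excision probably explains why flipper strains grow poorly in selective broth.

That difficulty arises when the cassette must be retained. This recipient must lose it, or the second transformation could not be selected, so the standard liquid step is right.

Grow overnight in drug-free YP-maltose at 28 °C, then plate on YP-maltose for three days. Streak colonies on YPD with and without 10 µg/mL nourseothricin, choose a sensitive one, and confirm excision by PCR.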